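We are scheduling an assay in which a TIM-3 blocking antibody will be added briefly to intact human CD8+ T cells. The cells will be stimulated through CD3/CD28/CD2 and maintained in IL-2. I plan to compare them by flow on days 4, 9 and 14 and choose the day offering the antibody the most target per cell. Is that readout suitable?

Your blocking antibody will meet intact cells, so the TIM-3 that counts is what it can reach. Surface flow measures that directly. A parallel immunoblot is needed when asking how overall expression changes as these cultures age, because surface signal falls while total protein per actin rises. Your choice does not depend on that total.

Stain with PE-conjugated F38-2E2 at 5 µL per test for 30 minutes on ice, wash, and acquire live cells at matched settings. Choose the day with the highest background-subtracted signal.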